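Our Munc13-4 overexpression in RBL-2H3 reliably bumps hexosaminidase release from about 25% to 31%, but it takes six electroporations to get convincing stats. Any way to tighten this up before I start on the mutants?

Your effect is probably diluted by untransfected cells, since hexosaminidase comes from the whole well. If only 30% express, that six-point bump means they are releasing about 45%.

If your plasmids carry neo, add 0.6 mg/ml G418 from 24 to 48 hours after electroporation, including the empty vector, then wash and assay equal numbers of survivors. One day can leave mostly transfected cells. Start with twice the cells and check enrichment with a GFP/neo plasmid.

Alternatively, use GFP-tagged Munc13-4 and measure surface CD63 by flow. Stimulate for 15 to 30 minutes, stain unpermeabilized cells on ice, and compare live GFP-positive and negative cells in the same tube, with GFP alone as a control. Gating on matched GFP brightness also stops poorly expressed mutants from looking inactive.

If enrichment is poor, sort the green cells or make stable pools. Either way, try a submaximal stimulus to leave room for enhancement, include wild type in every run, and analyze the data paired by day, since partial mutant phenotypes will be harder to resolve.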